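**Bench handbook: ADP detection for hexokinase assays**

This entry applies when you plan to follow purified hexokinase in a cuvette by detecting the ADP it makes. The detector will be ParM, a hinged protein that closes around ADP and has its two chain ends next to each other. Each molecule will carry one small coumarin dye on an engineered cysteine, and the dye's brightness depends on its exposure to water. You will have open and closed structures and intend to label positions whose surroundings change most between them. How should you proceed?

Choose the positions from the structures, as intended. Ranking by movement can overlook good sites when two whole fluorescent proteins exchange energy, a process sensitive to orientation as well as distance. In ParM, such a pair works on the adjacent chain ends. Your detector carries a single small dye that reports exposure to water, and structural change is a proven guide for ParM sensors of that kind.

1. Overlay the structures and shortlist surface residues that become more buried or exposed on closure, because that change produces the signal.
2. Exclude residues that contact ADP, so that the label is less likely to obstruct binding.
3. Introduce one cysteine per variant and replace other reactive cysteines, so that the dye attaches in one place.
4. Label each variant and remove free dye, which would add background.
5. Titrate ADP in your assay buffer, including the ATP that hexokinase needs, because ParM also binds ATP.

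Use the variant with the largest reproducible brightness change over your working ADP range.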